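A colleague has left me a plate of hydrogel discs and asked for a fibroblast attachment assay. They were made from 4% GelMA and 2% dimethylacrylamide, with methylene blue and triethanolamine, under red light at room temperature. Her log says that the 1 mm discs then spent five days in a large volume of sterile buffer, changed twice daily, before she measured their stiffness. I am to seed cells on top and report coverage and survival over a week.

Dimethylacrylamide makes me stop and check the order of events. If cells are mixed into this ink, they sit in monomer during the cure and afterwards, because a short exposure can leave most of it unreacted. Warmth makes that exposure much more damaging, which is why encapsulation calls for curing and washing near 4 °C.

My cells will first meet these discs after five days of washing. A small, water-soluble molecule diffuses out of a millimetre of soft gel within hours, and there have been about ten buffer changes. The free monomer will have been cleared long before seeding, so cold would have nothing to protect against.

Ordinary seeding is right, then. I'll equilibrate the discs in medium at 37 °C, add freshly harvested fibroblasts and return the plate to the incubator to let them attach. Wells of culture plastic will be my reference. I'll image coverage and stain for survival after attachment, tomorrow and on day seven. Her fabrication procedure can stay as it is.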